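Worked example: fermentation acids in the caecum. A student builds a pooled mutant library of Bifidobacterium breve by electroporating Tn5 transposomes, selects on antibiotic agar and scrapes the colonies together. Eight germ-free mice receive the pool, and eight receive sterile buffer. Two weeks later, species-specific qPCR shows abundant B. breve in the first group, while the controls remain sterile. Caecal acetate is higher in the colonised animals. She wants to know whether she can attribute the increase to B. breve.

The transposon entered these cells by electroporation, as a complex of purified DNA and enzyme. No second organism took part in making the library.

This matters because many pooled libraries are made by mating the recipient with an E. coli donor that requires diaminopimelic acid (DAP). Such a donor usually resists the selecting antibiotic, can survive on plates lacking DAP, and may then colonise a germ-free gut. It makes acetate of its own and is invisible to qPCR aimed at the recipient. With a mated library, both the inoculum and the animals must therefore be tested for the donor before a metabolite is assigned to either species.

Here there was no donor to carry over, so the ordinary analysis applies. The student should express acetate per gram of caecal contents, compare the groups with allowance for shared cages, and report the difference with its confidence interval. Subject to the facility's routine contamination monitoring, she can conclude that colonisation with the B. breve library raised caecal acetate.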